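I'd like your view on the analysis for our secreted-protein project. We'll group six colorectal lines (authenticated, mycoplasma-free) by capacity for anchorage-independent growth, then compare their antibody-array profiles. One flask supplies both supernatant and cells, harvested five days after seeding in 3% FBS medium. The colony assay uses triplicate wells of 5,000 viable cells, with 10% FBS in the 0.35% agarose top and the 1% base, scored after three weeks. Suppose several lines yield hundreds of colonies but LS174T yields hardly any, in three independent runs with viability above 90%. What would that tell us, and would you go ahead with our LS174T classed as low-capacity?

Hundreds of colonies from several lines would show that the agarose, medium and incubation can support growth. Three runs would make a pipetting accident or one overheated top layer unlikely, and authentication and mycoplasma testing remove two other explanations. But every run would share the same history, with cells taken after five days in 3% serum, from a flask also being used to accumulate conditioned medium.

That history need not affect the lines equally. A fast-growing, strongly glycolytic line could be crowded and sitting in acidic, depleted medium by then, while a slower one remains comfortable. Viability above 90% shows that membranes are intact, which says little about whether a single cell can divide repeatedly. The 10% serum in the agarose may rescue such cells, but that cannot be assumed. LS174T also grows in tight, mucin-producing clusters, so dispersing it may be unusually damaging. As it is a tumorigenic line generally able to grow in soft agar, near failure would make me suspect its condition at plating.

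The high counts have a possible alternative explanation too, since seeded clumps can pass for colonies, but that would not account for LS174T producing almost none. The larger risk is to the array comparison. A stressed flask could yield both poor colony formation and an altered set of secreted proteins, creating a convincing association that has nothing to do with anchorage. The result would tell you only that LS174T prepared this way forms few colonies in this assay.

I would not class it as low-capacity yet. Run one comparison of LS174T from the five-day flask and from a subconfluent culture in 10% serum, plating each in agarose and at clonal density on plastic. If fresh cells grow well in agarose, regroup all six lines using fresh cultures and collect supernatants under matching healthy conditions. If they clone on plastic but still fail in agarose, accept the low classification. If they fail on both, leave LS174T unclassified, because the defect is not specific to anchorage.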